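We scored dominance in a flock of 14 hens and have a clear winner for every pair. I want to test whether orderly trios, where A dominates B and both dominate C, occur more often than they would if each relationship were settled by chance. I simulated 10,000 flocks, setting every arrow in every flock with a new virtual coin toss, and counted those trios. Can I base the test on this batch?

Yes, this batch is enough. Significance can swing wildly between runs when each random network is made by rewiring the one before, leaving the samples correlated. Your fresh coin tosses make the flocks independent. Every flock also has the same number of connected trios, so testing counts or shares gives identical verdicts.

Let b be the number of simulated flocks with at least your observed number of orderly trios, and report p = (b + 1)/10,001. Give the ratio of the observed count to the simulated mean, and describe the coin-toss baseline.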